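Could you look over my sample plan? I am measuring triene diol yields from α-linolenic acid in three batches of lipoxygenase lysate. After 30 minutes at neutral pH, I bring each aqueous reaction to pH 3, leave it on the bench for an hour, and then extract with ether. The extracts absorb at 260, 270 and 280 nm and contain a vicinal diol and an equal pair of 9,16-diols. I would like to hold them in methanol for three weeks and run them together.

Your plan is fine. Methanol matters when intact epoxide reaches the vial. The 15,16-epoxytriene apparently survives neutral incubation and prompt extraction, unlike leukotriene A4, and then slowly yields two equal 9-methoxy-16-hydroxy artifacts. Your hour in aqueous acid will already have hydrolyzed such an allylic epoxide, leaving none for methanol to attack.

Wash the ether extracts to neutrality, evaporate them and store them in methanol under argon at −80°C, away from light. Then reduce, methylate and separate them on silica as usual, quantifying the diols at 270 nm against a standard.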